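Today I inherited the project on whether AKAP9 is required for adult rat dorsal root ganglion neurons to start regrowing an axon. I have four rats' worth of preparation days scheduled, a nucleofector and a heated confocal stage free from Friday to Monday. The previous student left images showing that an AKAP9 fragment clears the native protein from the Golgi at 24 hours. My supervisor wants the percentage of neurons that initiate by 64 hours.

A quick run with that fragment could report dying neurons as neurons unable to initiate. Its expression reduces long-term viability, and good displacement at 24 hours tells me nothing about health on Sunday. Dropping the dead cells would not solve this, because the survivors may be weak expressers.

The decisive choice is therefore to film a fluorescently marked CRISPR knockout. Although existing protein must turn over, delivery before plating acts soon enough in these cells.

1. I will nucleofect about one million freshly dissociated cells, roughly one rat's yield, with membrane GFP and BFP-marked Cas9 targeting AKAP9. I will use 0.5–1 µg of each plasmid, at most 2 µg altogether, and change the medium after two hours.
2. I will include a non-targeting guide and, if possible, an independent AKAP9 guide, which means requesting more animals. Green neighbours lacking BFP give me another comparison.
3. I will fix sister dishes at 48 hours and stain for AKAP9 and GM130, without assuming depletion at 24 hours. GM130/γ-tubulin proximity ligation will check for lost recruitment, with controls fixed at the same time because recruitment is transient.
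4. I will film from 24 to 64 hours, every 10–20 minutes, at exposures of about 20–50 ms.
5. I will score the first sustained axon blind. For each rat, the initiation fraction is initiating neurons divided by viable, initially axonless neurons. Deaths and pre-existing axons get separate columns, and survival must match controls.

I expect most controls to initiate and few knockouts to do so. Support for the depletion timing is thin, so my own staining matters. The fragment's safe window is also poorly defined, and I will check it here before using it for 24-hour staining or brief EB3 movies near 36 hours. Those assays can connect a whole-cell knockout to the Golgi pool. None of this tests elongation of existing axons.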